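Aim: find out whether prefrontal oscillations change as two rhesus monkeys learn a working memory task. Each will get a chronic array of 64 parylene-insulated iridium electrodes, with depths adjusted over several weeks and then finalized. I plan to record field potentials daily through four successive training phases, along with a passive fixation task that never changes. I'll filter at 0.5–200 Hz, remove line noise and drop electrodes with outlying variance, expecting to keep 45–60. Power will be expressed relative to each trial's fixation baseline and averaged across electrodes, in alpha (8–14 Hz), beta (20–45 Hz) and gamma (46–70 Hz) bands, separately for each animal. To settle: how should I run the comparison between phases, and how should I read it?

Let's imagine we report that beta modulation shrinks with learning, and we turn out to be wrong. Working backwards, we first suspect that electrodes faded over the months. A simple loss of gain cancels when we divide by the same trial's baseline, but a dead channel contributes noise with no task modulation, pulling the average toward zero change. To fake a halving, roughly half our retained channels would have to die unnoticed. That is unlikely, since field potentials usually outlast spike isolation, grossly failed channels tend to have outlying variance, and the same loss would flatten responses in the passive task. Dropping different channels on different days could shift the average a little, which a common electrode set resolves.

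What could the passive task miss? It wouldn't reveal a baseline change specific to the active task. If the monkey learns to anticipate the cue and fixation beta rises, relative delay beta falls even with unchanged delay power. That would still be a change in oscillations accompanying training, but we would have assigned it to the wrong epoch. Looking at unnormalized fixation power in both tasks will show whether this matters.

So we can go ahead with the design. For each monkey and band, we compute one electrode-averaged value per session in matched cue and delay windows, and compare phases with sessions as the observations, allowing for correlation between neighbouring days. We confirm the result on electrodes retained throughout, then test whether the phase effect differs between the active and passive tasks. A change in both animals that is larger in the active task and follows performance reads as a training-related change in prefrontal oscillations, including adjustment to each phase's demands. A change shared by both tasks could reflect either general plasticity or recording drift, with stable evoked responses and noise floors favouring plasticity.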